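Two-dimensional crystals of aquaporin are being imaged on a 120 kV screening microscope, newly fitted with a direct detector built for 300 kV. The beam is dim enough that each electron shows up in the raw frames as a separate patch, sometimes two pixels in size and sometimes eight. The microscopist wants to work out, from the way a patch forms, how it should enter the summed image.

A large patch's brightest pixel appears to lie near the electron's entry point, while its faint tail probably comes from backscattering. If the tail holds a fraction f of the charge at distance d, the centroid shifts by fd. The brightest pixel escapes this pull and locates the electron better. Its position remains uncertain, though, and misplaced points add high-frequency noise, which spreading suppresses. So give each pixel 1/N in patches of N ≥ 5 pixels, and keep centroids below that. This cutoff rests on one detector model, so check it by processing each size separately.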